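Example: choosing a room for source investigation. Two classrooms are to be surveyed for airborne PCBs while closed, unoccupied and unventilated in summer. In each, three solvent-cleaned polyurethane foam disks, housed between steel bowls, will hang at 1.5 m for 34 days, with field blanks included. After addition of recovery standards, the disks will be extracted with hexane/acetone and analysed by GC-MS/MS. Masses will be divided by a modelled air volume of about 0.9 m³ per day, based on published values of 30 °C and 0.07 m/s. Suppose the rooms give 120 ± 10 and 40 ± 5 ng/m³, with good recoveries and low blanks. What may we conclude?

The obvious reading is that the first room has about three times the airborne PCB concentration of the second. Each disk sampled an estimated 31 m³, so the results correspond to roughly 3.7 and 1.2 µg collected, with a difference far beyond the scatter.

The air volume, however, was modelled, and a pumped sampler might give different concentrations. Could that alter the choice? Any error shared by the rooms cancels in the ratio. If the true sampling rate were half that assumed, the values would become 240 and 80 ng/m³, still three to one. To erase the difference, disks in the first room would have to sample three times as fast. Uptake rises roughly with the square root of air speed, so this would require something like nine times the air movement. That is implausible for identical housings in two closed, unventilated rooms in the same season.

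The comparison holds. Under these closed summer conditions, the rooms contain an estimated 120 and 40 ng/m³, and source investigation should begin in the first.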